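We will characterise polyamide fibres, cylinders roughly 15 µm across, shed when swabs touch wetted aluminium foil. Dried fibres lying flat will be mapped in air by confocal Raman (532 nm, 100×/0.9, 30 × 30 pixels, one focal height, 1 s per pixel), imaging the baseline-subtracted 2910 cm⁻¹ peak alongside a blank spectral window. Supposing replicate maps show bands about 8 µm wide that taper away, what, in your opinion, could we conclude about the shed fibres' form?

The single focal height is the critical detail. A confocal 0.9 NA objective samples a layer roughly one to a few micrometres deep, so each map is a thin section through a 15 µm cylinder. A plane only about 1.2 µm from the top or bottom cuts a chord 8 µm wide, and those are the planes you would approach by focusing on the fibre's surface or on the foil. Refraction at the curved sides can weaken the edge signal further. If the fibre lifts or dips by a micrometre or two, the band can narrow and fade while the real diameter stays constant.

Intact cylinders could therefore produce exactly these tapering bands. Replicates focused the same way would repeat the effect, and the blank window only checks for background artefacts. The maps would locate C–H-rich material consistent with polyamide, but would not establish thinning, splitting or pointed ends. To determine form, collect a z-stack through the full thickness and measure the same fibres by through-focus bright-field microscopy or SEM.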